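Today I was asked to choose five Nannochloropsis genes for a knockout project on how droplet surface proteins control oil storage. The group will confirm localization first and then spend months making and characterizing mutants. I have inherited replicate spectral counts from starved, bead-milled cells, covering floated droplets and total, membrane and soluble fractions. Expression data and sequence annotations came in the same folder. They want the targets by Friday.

Those mutants depend on my keeping real coat proteins, which can be abundant yet unenriched against every control. I will therefore average each protein's share of length-corrected counts across droplet replicates and let the top tenth qualify on that alone. After dropping obvious contaminants, I will pick from the top, including some unenriched entries, without letting induction or hydrophobic anchors overrule me. The known coat protein's ratio gets no say in thresholds or in rejecting the material, provided it is plentiful and stained droplets are intact. The evidence is thin, so colocalization must precede knockouts.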